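Dear colleague,

A sports scientist would suppose that whatever is drunk and not urinated has stayed in the body. Yet rich milk drinks can be poorly absorbed and carry water out in stool, which the calculation credits as rehydration. The bowel losses need measuring for each drink.

An ecologist can be caught by counting all "plant pathogen" DNA in a pot as enemies of its grass, when much comes from a fungus that probably infects moss. Both have given a mixed sum the name of one ingredient. Now consider your schedule.

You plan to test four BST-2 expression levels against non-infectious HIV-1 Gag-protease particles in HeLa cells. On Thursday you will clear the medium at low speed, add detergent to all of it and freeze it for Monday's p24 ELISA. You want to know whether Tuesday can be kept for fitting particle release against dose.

Your endpoint lumps together everything carrying one marker, and as the real target shrinks, the remainder takes over. Free capsid is your stool water or moss parasite. It probably keeps emerging while particles are tethered, so your curve could flatten early and suggest that extra BST-2 does nothing. Unlike the ecologist, you cannot split the total afterwards, because detergent dissolves the particles.

At strong restriction most p24 may be non-pelletable, and an apparent 5–8-fold effect can be 20–40-fold in pellets. Experience varies between labs, so book three hours at 23,000 g on Thursday, before adding detergent. Keep input, pellet and supernatant at every dose, and confirm on Monday that they balance. On Tuesday, fit pellet antigen relative to cellular Gag, presenting any whole-medium fold changes as probable minimums.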